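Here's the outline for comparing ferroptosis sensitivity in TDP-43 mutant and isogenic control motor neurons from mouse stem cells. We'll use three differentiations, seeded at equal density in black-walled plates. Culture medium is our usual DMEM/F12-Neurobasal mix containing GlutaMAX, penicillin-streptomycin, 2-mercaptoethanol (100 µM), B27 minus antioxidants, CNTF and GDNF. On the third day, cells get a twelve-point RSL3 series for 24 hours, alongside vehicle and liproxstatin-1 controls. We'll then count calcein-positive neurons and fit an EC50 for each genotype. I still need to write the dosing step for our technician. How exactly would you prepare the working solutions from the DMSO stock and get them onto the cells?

The usual method would be to dilute RSL3 in culture medium and spike it in, so I'm first checking that medium as a diluent. You've removed the B27 antioxidants, and albumin binding should be equal across genotypes. That leaves the 2-mercaptoethanol. RSL3 is a chloroacetamide, so a thiol can consume it, although at 100 µM I'd expect that to be slow. More importantly, mercaptoethanol carries cysteine into cells as a mixed disulfide, bypassing the cystine transporter and supporting glutathione synthesis. RSL3 acts downstream, at GPX4, so it may still kill, but the extra thiol supply could raise both EC50s and hide a genotype difference. Neither vehicle nor liproxstatin would reveal that.

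A thiol-free spike would leave most of the mercaptoethanol in the well, so removal needs an exchange. Could that do more harm? Motor neurons detach easily, but leaving some liquid behind should protect them, and excitotoxicity from fresh medium is mainly a concern in older cultures.

I think some protection is likely, though labs have had mixed results on this and I can't predict its size, so I'd dose in medium without mercaptoethanol. Assuming a 10 mM stock and 100 µL wells, make twelve threefold steps in DMSO, with the stock as the highest. Just before dosing, mix 2 µL of each into 998 µL of warm, equilibrated medium containing everything except mercaptoethanol. Prepare vehicle the same way. Add 1 µL of 2 mM liproxstatin-1 to the rescue solutions and 1 µL of DMSO to all others.

Have your technician draw each well down to 50 µL, then gently add and remove 150 µL of mercaptoethanol-free medium three times, leaving under 2 µM. Finally, add 50 µL of working solution down the wall, dosing both genotypes from the same tubes. That gives a top dose of 10 µM RSL3, 1 µM liproxstatin-1 in rescue wells and 0.15% DMSO throughout.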